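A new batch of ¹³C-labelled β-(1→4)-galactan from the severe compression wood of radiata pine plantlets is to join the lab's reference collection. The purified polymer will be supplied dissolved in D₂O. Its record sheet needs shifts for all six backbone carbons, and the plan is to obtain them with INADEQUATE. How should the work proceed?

1. Consider the sample's state. INADEQUATE misses galactan signals in intact pine compression wood, where assignment calls for spin diffusion spectra with opposite wood subtracted. This batch is purified and dissolved, so its chains move freely and no cellulose overlaps them.
2. Acquire an ordinary solution INADEQUATE spectrum with direct polarisation, because this suits mobile chains.
3. Pair the peaks that share a double-quantum frequency, because they belong to bonded carbons.
4. Follow the pairs from C1, easily recognised near 105 ppm, through to C6, and enter those shifts on the sheet.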